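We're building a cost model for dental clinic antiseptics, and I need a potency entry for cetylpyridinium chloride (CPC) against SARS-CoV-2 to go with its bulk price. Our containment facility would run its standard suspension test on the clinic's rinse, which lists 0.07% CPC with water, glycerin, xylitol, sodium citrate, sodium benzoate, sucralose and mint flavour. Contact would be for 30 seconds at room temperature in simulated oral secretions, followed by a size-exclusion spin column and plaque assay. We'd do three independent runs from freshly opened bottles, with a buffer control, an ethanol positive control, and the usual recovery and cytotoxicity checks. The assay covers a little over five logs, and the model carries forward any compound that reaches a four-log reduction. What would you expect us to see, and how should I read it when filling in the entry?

CPC disrupts lipid envelopes, and 0.07%, about 2 mM, should be ample if it is freely available. Your test, however, measures a finished rinse, while the entry pairs potency with the price of the pure compound. CPC is a cation, and this rinse contains benzoate and citrate, which can pair with it and alter its aggregation, as well as flavour oils that can hold it in mixed micelles. The label concentration may therefore overstate what reaches the virus in 30 seconds, especially with proteins in the simulated secretions competing for the remainder.

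I would expect clear inactivation, but with a real risk that it stops at two or three logs. I cannot be sure from an ingredient list, and the rinse may pass. If it falls short, though, your model would discard CPC for what could be a property of this formulation, and neither the buffer nor the ethanol control would reveal that.

The other concerns look well covered. Continued killing after the contact time could inflate potency, but the column removes the surfactant promptly. Virus lost on the column and damage to the cell monolayer would show in your recovery and cytotoxicity checks. Fresh bottles make deterioration unlikely, and a range above five logs is enough to judge a four-log threshold.

Add one arm of 0.07% CPC alone in water to the same three runs, with the same secretions and contact time, and fill in the compound entry from that arm. Record the rinse result under the product's name, giving any result at the detection limit as a lower bound. If plain CPC reaches four logs and the rinse does not, carry CPC forward as formulation-dependent. If both miss, enter it as below threshold at this concentration and contact time.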